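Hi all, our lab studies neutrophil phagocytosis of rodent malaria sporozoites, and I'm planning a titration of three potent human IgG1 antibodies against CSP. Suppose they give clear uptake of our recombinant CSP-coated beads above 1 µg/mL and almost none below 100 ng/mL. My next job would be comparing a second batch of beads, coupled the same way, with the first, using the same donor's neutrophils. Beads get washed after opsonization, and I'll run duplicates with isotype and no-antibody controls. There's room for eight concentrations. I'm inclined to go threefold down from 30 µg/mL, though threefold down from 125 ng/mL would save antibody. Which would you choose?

Eight threefold steps from 30 µg/mL give approximately 30, 10, 3.3, 1.1, 0.37, 0.12, 0.041 and 0.014 µg/mL. On the supposed response, four points lie in the region of clear uptake, two in the transition and two near baseline. Starting at 125 ng/mL puts seven of the eight below 100 ng/mL, where almost nothing happens. High affinity does not rescue that range, since phagocytosis requires enough bound IgG to cluster Fc receptors.

At the high end, unbound antibody could compete for those receptors and depress uptake, but washing after opsonization removes it. The wash could also strip weakly bound antibody, though potent bivalent IgG on a CSP-coated surface should largely stay attached, and any loss is already reflected in the supposed response. Antibody may bridge beads into clumps at some concentrations. That is a risk to the exact curve shape, but it applies to both batches and gives no reason to prefer a range without signal.

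The bead surface can adsorb IgG or be engulfed without it, which the isotype and no-antibody controls would reveal. Coupling can mask epitopes or alter CSP density, and such variation is precisely what the batch comparison should detect. It would appear as a shifted transition or a different maximum, so the series needs to cover both. Two batches compared at baseline would look alike even if one were poorly coated.

Neutrophils vary in Fc receptor genotype and are easily primed by handling. Using the same donor removes the genetic difference, and the comparison of batches side by side shares the handling. Human IgG1 is suited to human neutrophil receptors, while the rodent origin of the laboratory's sporozoites has no bearing on beads that these antibodies already opsonize. Duplicates across a full curve are reasonable for detecting a practically important batch difference.

The antibody saved by the lower series would come at the cost of an uninformative experiment. Use the threefold series from 30 µg/mL as planned, and keep the same concentrations for the second batch.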